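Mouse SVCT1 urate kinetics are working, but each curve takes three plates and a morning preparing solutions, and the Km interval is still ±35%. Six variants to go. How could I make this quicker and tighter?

I would use fewer, better placed concentrations, prepare one set of solutions for all constructs, and fit everything together. A wide Km interval usually means too little information above Km, which is likely here because urate solubility limits the range at neutral pH.

1. Use six concentrations in duplicate, ideally about 0.2, 0.5, 1, 2, 3 and 4 times Km. If that exceeds what stays dissolved, try 0.1, 0.25, 0.5, 1, 1.5 and 2 mM. Check the top solution by diluted absorbance at 292 nm before and after spinning.

2. If dissolving urate is the bottleneck, run the curves at pH 10 with 20 mM CAPS, without bicarbonate or phosphate. There 1.5 mM is workable, and five-minute SVCT1 uptake is about the same as at pH 7.4. Variants may differ, so first compare each construct's mock-subtracted uptake of 10 µM urate at both pH values, with matched sodium. Stay at 7.4 if uptake changes much or cells suffer. Report the constants as pH 10 values, since Km and Vmax could shift together.

3. Make buffer in bulk beforehand and cap it tightly. On the day, prepare just a top urate solution and a urate-free one, with identical tracer, sodium and pH, and mix them in a deep-well block. Count each mix for specific activity.

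4. Fit two constructs on each 24-well plate. Wild type, six variants and mock then take four plates in total. Repeat on three days, since independent runs are worth more than extra wells.

5. Reduce scatter with poly-D-lysine coating and by transfecting each construct in bulk before splitting into wells. Stagger starts and stops evenly, wash three times with ice-cold buffer, and use the longest uptake that is still linear (up to five minutes at pH 10).

6. Fit the individual wells globally, with one Km per construct, a Vmax for each transfection, and a linear background constrained by that day's mock. Fit log Km, use relative weighting if scatter grows with signal, and report each variant as a ratio to wild type.

Before committing, simulate this design with your current scatter to see what interval it buys. If the curve barely bends at the solubility limit, report Vmax/Km instead.

If you mainly need to know which variants differ, screen them all at 50 µM and 1 mM first, and run curves only for those whose activity or low-to-high ratio changes. Check surface expression before calling a low Vmax a transport defect.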